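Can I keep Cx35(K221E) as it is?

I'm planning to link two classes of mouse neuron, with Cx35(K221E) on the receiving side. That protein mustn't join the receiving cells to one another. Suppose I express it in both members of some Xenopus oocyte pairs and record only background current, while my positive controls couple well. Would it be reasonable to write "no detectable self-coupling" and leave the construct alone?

Best answer: Yes. An oocyte result needs a second look when an engineered connexin couples to itself there and you are thinking of redesigning it for use in mammals. Such a variant can show no detectable self-coupling in mammalian cells, so you would retest it in those before changing anything.

Your reading would be a negative, and your protein is Cx35(K221E). Oocytes and mammalian systems agree that this variant couples with its designed partner and shows no self-coupling, which leaves you no disagreement to resolve. Write "no detectable self-coupling" and keep the construct.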